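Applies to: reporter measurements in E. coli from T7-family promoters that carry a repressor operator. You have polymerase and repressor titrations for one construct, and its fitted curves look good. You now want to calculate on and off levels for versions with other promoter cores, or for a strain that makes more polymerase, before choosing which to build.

Expect an ordinary fit to overstate repression in stronger constructs. Some leak survives any repressor dose and scales with x = T/K_A, polymerase level over the core's activation constant, so a constant floor also fails. Fit output as

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Get background β, maximum α, K_A and a free exponent m without repressor. Then raise repressor R until output plateaus. The transition gives K_R and n, and δ = (floor − β)/x. Reuse these three across cores and polymerase levels, but refit for each operator arrangement.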